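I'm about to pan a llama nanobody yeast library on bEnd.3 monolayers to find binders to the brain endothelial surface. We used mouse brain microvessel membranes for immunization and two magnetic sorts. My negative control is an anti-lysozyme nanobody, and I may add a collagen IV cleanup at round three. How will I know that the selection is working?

Microvessel membranes can bring matrix along, so your library may hold more matrix binders than surface binders. Monolayers capture both, which anti-lysozyme cannot reveal, and late collagen IV cleanup would probably remove few.

Starting in round one, always preadsorb the yeast on enzyme-free decellularized bEnd.3 matrix for two hours at 4°C, then pan whatever stays unbound. Measure recovered over applied on both plates. Success means cell recovery rising well beyond matrix recovery and your control. The approach rests on one lamprey library, so confirm your nanobodies singly on matrix and live cells.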